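A calibration treats whatever it is applied to as though it were the material it was made with.

In sequencing, a culture-adapted bird virus yields a large share of viral reads, possibly because of its high titer. Field isolates prepared identically yield mostly host reads, so a run sized from the control falls short.

In soil testing, a moisture percentage that suits earthworms in artificial soil leaves them short of water in natural soils, whose finer pores bind it more tightly. The mechanisms differ, but each reference overpromises.

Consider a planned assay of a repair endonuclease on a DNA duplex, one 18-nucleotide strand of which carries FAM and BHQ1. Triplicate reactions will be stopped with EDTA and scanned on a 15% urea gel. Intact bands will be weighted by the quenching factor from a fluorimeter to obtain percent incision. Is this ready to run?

The weighting is established in one medium and used in another, where it will predict the first medium's behaviour. The fluorimeter sample is the counterpart of the adapted strain or artificial soil. If it overpromises quenching, incision will be underestimated.

On a short RNA, BHQ1 can lose most of its quenching during denaturing PAGE, probably through chemical modification, leaving intact probe over half as bright as product. For this DNA, that is a suspicion to test first. Add equimolar intact and fully incised standards, measure the product-to-intact brightness ratio f, and calculate incision as product/(product + f × intact).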